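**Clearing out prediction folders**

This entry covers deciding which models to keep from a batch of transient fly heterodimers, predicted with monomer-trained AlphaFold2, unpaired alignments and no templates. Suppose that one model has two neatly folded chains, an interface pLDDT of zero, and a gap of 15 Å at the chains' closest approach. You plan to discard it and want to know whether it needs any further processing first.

1. Look for contacts. When pooled models of this type have interfaces, Rosetta interface energy after constrained relaxation sorts right from wrong better than confidence does. Labs' results vary, so verify that on similar solved complexes before filtering such models.
2. Note the 15 Å gap. These chains never touch, so an energy score has no interface to assess.
3. Skip relaxation and discard the model on its zero, because separated chains cannot represent the bound complex.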